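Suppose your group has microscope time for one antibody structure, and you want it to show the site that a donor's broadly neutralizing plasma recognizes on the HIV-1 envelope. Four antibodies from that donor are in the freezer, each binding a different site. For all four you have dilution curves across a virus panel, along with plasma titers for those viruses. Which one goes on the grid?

Choose the antibody whose pattern across viruses best follows the plasma, measured at a cutoff its curves can reach. Counting IC50 values is tempting, but an antibody against the right site may top out at a third of the virus population. It then looks narrow at any dose, and you solve the wrong structure.

So fit each curve with its top, T, unconstrained. Where several tops sit around 50% or lower, rescore the panel at 20% absolute inhibition. With midpoint m and slope h, that concentration is m × [20/(T − 20)]^(1/h). Accept only repeatable, dose-dependent responses that have T above 20 and reach 20% at tested doses.

Experience with this threshold is slim, so run controls alongside. An irrelevant antibody should never cross it, and weak neutralizers should not turn broad. Raise it if their noise demands.

Now look for shared sensitive viruses and a strongly negative Spearman correlation with plasma ID50, ranking resistant viruses jointly weakest. Before freezing grids, confirm that epitope mutants resistant to your choice are also less sensitive to plasma.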